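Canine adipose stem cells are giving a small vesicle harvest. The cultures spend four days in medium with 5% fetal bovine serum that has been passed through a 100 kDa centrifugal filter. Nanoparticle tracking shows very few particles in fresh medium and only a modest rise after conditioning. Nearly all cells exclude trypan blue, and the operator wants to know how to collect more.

Suspect slowed growth, which dye exclusion misses. The filter withholds most serum protein, including growth factors, and raising the serum to 10% may not compensate.

Deplete the serum with polyethylene glycol (PEG) instead, which clears particles about equally well and leaves several times more protein. Add one volume of sterile 50% w/v PEG 6000 to four volumes of serum. Hold overnight at 4°C, spin at 1,500 × g for 30 minutes, and use the sterile-filtered supernatant at 5%. Evidence for this recipe is narrow, so compare four-day counts of your dog cells against untreated serum.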